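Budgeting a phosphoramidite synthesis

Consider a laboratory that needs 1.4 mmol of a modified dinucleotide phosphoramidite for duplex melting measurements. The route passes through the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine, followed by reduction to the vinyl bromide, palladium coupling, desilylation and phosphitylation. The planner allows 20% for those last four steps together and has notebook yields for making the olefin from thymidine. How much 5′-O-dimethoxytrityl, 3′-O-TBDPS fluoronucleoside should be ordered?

The route must be corrected before it can be costed. Thymidine tolerates oxidation and olefination with a bare base, whereas this fluorouridine gives very little olefin and a polar product that further heating does not convert. An order based on thymidine yields could leave almost nothing for coupling. The remedy is to benzoylate N3 before uncovering the 5′-hydroxyl, which would otherwise be esterified too.

1. Treat the purchased compound in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine for 3–4 hours at room temperature, then work up.
2. Remove the trityl over one hour in dichloromethane containing 3% trichloroacetic acid and 3 equivalents of triethylsilane. Wash with bicarbonate and chromatograph.
3. Verify loss of the imide NH and the presence of a benzoyl carbonyl at about 168–170 ppm.
4. Behind a shield, heat with 2.5 equivalents of IBX in acetonitrile for two hours in an 85 °C bath. Chill, filter and coevaporate with dry acetonitrile.
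5. Combine 2 equivalents of CBr₄ and 4 of PPh₃ in dichloromethane at 0 °C for 30 minutes. Introduce the crude aldehyde dropwise and allow two hours at room temperature.
6. Perform an aqueous workup, precipitate phosphine oxide in cold ether, and chromatograph in hexane and ethyl acetate.

Roughly two thirds of the material survives the first pair of reactions and a little over half survives the second, giving about 35%. The laboratory needs 1.4/0.20 = 7 mmol of olefin and hence 7/0.35 = 20 mmol of precursor, or about 16 g, with extra for a pilot.

No separate deprotection needs budgeting. The benzoyl withstands all four later steps and leaves during the oligonucleotide's final ammonia treatment. It does add 104 g/mol to each intermediate.

The unprotected failure is tentatively attributed to a C3′-endo sugar bringing the aldehyde within reach of the uracil. The byproduct's structure has not been established.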